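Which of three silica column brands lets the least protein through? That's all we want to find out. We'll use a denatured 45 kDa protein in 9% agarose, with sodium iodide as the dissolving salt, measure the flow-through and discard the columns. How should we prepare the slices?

Heating a sample before capture raises the question of whether it can be released afterwards. Protein from an iodide melt often resists elution, probably through oxidative crosslinking, and anyone wanting it back should add reductant before heating.

That may well happen on your columns, but it can only mislead a measurement that depends on elution. Yours ends at the flow-through, and reductant doesn't lessen the loss there.

So use a plain melt. Add 10 volumes of 7.5 M NaI and 4 of 3.75 M NaCl per volume of gel, and heat until dissolved. Divide one pooled solution equally among the brands, then desalt the flow-throughs and compare them with the input on SDS-PAGE.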